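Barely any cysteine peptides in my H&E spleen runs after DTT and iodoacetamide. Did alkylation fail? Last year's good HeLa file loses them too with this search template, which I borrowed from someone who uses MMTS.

Your alkylation is probably fine. A previously good HeLa file losing the same class of peptides points to the search template, which almost certainly still has the MMTS modification fixed on cysteine. MMTS adds methylthio (+45.988 Da), whereas iodoacetamide adds carbamidomethyl (+57.021 Da), so the search is looking 11.034 Da too low for every cysteine.

Remove Methylthio (C), sometimes listed as MMTS or beta-methylthiolation, and set Carbamidomethyl (C) as fixed. Make sure you haven't left both on. If this is DIA or another library search, regenerate the library too, since it will retain the old masses. While you're there, check the enzyme, species database, tolerances and any leftover labels, as MMTS often accompanies iTRAQ workflows.

Search the HeLa file and one spleen run again. HeLa should return to last year's result, typically with around 10 to 20% of peptides containing cysteine. The spleen may be somewhat lower if it was formalin fixed. If both recover, reprocess the batch and save the template under a name that includes the alkylating agent. Nothing needs reinjecting.

Only if HeLa recovers and spleen stays very low would I question the prep. In that case, search with carbamidomethyl as variable and add cysteine trioxidation (+47.985 Da). Plenty of unmodified cysteine suggests incomplete alkylation, usually from old iodoacetamide or excess DTT. Next time, use 5 mM DTT for 30 minutes at 56 °C, cool, then add fresh iodoacetamide to 15 mM for 30 minutes in the dark at about pH 8. Trioxidation instead suggests irreversible oxidation in the tissue, and you can still quantify proteins from their other peptides.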